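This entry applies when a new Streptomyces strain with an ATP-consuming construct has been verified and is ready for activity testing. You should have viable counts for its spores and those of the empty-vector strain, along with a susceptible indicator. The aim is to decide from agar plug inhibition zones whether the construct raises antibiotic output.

1. **Spread about 10³ viable spores per plate.** This is the critical step. Confluent lawns can activate the control, probably by starving it, and hide the construct's effect.
2. Also plate 10⁴ and 10⁵ spores. Support for sparse plating is limited and varies among laboratories, so locate your own control's threshold.
3. Keep every 9 cm dish at 20 mL of R2YE to fix the nutrient supply. Add no phosphate, because it represses both strains.
4. Take plugs from comparably covered areas after 72 hours at 28 °C. Sample new strains a day either side, since timing varies.
5. Measure dry biomass on parallel cellophane plates, because extra mycelium can enlarge zones.
6. Confirm independently where growth is reliable and control zones are small. An active control calls for fewer spores or earlier sampling.
7. Check negatives by running mycelium and agar extracts on one LC-MS instrument. Diameter tracks the logarithm of concentration, so zones can match at 10⁵ spores while the chemistry still differs.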